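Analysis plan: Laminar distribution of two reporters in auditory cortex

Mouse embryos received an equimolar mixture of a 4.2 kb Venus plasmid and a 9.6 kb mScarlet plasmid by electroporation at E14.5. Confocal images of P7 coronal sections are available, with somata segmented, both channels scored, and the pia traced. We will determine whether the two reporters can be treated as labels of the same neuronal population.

Overall percentage overlap could hide a depth bias, so we will calculate mean Venus-only depth minus mean double-positive depth within each brain and report a confidence interval across animals. We predict a positive difference of tens of micrometers, contrary to dilution. Smaller DNA apparently penetrates farther, reaching earlier-born cells that settle deeper, while larger DNA favors ventricular surface progenitors of later-born, superficial neurons. Because support is limited, we will add size-matched and fluorophore-swapped controls. If the offset follows size, future co-labeling will use plasmids matched in length and supercoiling.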